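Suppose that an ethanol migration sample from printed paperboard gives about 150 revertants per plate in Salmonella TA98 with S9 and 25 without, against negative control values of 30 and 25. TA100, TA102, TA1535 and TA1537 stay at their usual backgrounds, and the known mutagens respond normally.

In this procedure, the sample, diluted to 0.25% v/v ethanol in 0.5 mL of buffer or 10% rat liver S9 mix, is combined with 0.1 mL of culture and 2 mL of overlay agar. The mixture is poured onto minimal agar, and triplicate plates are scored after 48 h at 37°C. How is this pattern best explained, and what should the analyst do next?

The sample most likely contains a frameshift mutagen that needs metabolic activation. The analyst should confirm this with an independent dilution series in TA98, with and without S9, alongside a migration blank prepared without paperboard.

TA98 detects frameshift mutations, and its count rises fivefold with S9, well beyond the usual twofold criterion, while staying at background without it. The negative TA1537 result is compatible with this, because that strain has a different target sequence and lacks the plasmid that increases TA98's sensitivity.

Could the ethanol have shifted the counts? At 0.25% of 0.5 mL, each plate receives only 1.25 µL, far below the 50 to 100 µL routinely tolerated. Ethanol is not mutagenic in this assay, and the normal backgrounds give no sign of inhibition, so it cannot account for the pattern.

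If the response is reproducible and rises with dose, the sample should be reported as mutagenic in TA98 with S9. Comparing unprinted board, inks and coatings, then analysing active fractions by mass spectrometry, can trace the source.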